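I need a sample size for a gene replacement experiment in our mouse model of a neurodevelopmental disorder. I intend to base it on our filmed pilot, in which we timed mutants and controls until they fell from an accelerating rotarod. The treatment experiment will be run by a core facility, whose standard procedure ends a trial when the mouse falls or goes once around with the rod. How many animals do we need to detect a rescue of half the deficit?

Rescore the pilot before calculating anything. Your deficit may arise after mice start clinging, in which case the facility's rule would remove what you hope to rescue. For each trial, record time to first passive rotation (trial end if none), total time and rotation count. If genotypes diverge before rotating, coordination is a plausible target. If they diverge afterward, describe the target as holding on. Base your calculation on half the gap in the affected phase and its between-animal variability, and have the facility continue to falls or the time limit, recording all three measures.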